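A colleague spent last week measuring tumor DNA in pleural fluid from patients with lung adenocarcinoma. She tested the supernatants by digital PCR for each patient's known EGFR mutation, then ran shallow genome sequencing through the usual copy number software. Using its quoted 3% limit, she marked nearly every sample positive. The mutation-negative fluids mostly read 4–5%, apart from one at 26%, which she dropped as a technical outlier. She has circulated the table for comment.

Both decisions need revisiting, because the cluster may be background and the discarded sample may be real.

The quoted limit does not describe every laboratory. With plasma, ichorCNA sometimes plateaus at about 5%, even given 6× coverage and low-purity starting values. Elsewhere it commonly returns under 3%, or zero for samples that do contain tumor DNA. Pleural fluid needs its own check.

She should process benign effusions withheld from her reference panel and cancer effusions independently shown to contain little tumor, since benign fluids alone could underestimate the floor. She should then correlate the two assays within quartiles of positive allele fraction. If the lower quartiles also sit at 4–5%, that band should be reported as unquantifiable.

The 26% sample belongs back in the table as a possible PCR miss. Failure to find one EGFR mutation puts no upper bound on tumor content. She should compare its gains and losses with tissue and any repeat drainage, then compute exp(−300 × nanograms assayed × expected allele fraction). A vanishingly small answer excludes chance sampling as the cause.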